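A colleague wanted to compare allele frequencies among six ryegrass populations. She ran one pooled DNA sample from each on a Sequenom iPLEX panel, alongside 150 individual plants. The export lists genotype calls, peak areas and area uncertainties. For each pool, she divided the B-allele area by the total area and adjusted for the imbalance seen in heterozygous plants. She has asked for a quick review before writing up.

She should recalculate with each peak's uncertainty subtracted from its area. Absent alleles often receive small areas that scatter homozygotes inward, and subtraction can tighten those clusters while barely shifting heterozygotes. With corrected areas x for A and y for B, she should drop assays totalling below about 3, zero remaining negatives, and compute p = atan2(y, x)/(π/2) in radians.

Her heterozygote adjustment also cannot fix displaced homozygotes. She should interpolate pools between each SNP's AA, AB and BB means, assigned 0, 0.5 and 1, clamping beyond them. Evidence for subtraction is limited, so she should compare cluster plots both ways.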